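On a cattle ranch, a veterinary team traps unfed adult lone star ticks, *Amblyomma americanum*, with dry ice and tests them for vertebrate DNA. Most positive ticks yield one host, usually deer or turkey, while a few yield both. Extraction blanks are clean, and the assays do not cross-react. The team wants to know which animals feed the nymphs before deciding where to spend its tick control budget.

These are adults of a three-host tick, so each has two meals behind it.

**1. Does a turkey-only result identify the nymphal host?**

No. Blood is digested inside midgut cells, where remnants can outlast two molts. The assay may catch the larval meal and miss the later one. In *Ixodes ricinus*, the older meal can turn up about as often as the newer. Record "larval or nymphal meal, stage unresolved," however strong the signal.

**2. Should ticks showing deer and turkey be discarded?**

No. With clean blanks and specific assays, these may be two real meals. Count each host once per tick, then divide its total by all adult host detections to obtain its share of detected meals.

**3. What should the team do before spending?**

It should collect feeding nymphs from animals to identify nymphal hosts, and test questing nymphs to identify larval hosts. Carryover evidence is limited, varies among laboratories and may not transfer to this species. The team can check by assaying adults raised on different known hosts at each stage.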